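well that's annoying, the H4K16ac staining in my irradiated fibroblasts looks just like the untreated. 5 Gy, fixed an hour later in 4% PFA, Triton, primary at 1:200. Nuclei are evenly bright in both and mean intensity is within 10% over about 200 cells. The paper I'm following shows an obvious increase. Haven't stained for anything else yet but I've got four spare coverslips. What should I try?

Stain one irradiated and one untreated coverslip for gamma-H2AX first. An hour after 5 Gy, nearly every nucleus should be full of foci. If they aren't, sort out the irradiation before changing anything else. If they are, my best bet is that there's little global change to see at this time. H4K16ac is already abundant, its reported response to radiation varies with cell type and timing, and local changes at breaks would barely move a nuclear mean.

The other main possibility is that the stain is too strong to show a difference. Check your raw images for saturated pixels, then use the remaining pair with the primary at about 1:1,000, imaging both at identical settings. If the host species allow it, co-stain with gamma-H2AX so that you can compare H4K16ac inside and outside foci. You could also include H4K16ac at 1:500 on the first pair, which gives you a three-point titration.

Cell cycle differences can blur a modest shift, so plot each nucleus against integrated DAPI in the images you already have and compare cells with similar DNA content. Also check the paper's antibody clone, confluence, fixation and timing, particularly whether they extracted the cells before fixing. Your spares can't test that if they're already fixed.

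For the next batch, I'd fix at 15 minutes and at 1, 4 and 24 hours, with and without pre-extraction in 0.5% Triton in CSK buffer for 3 to 5 minutes on ice. Include a no-primary control and cells given about 300 nM trichostatin A for 4 to 6 hours. If those don't get brighter, suspect the antibody or staining conditions.

Should the damage and acetylation controls both work while the irradiated cells stay flat, blot acid-extracted histones for H4K16ac against total H4. If that agrees across independent experiments, I'd accept that your fibroblasts don't show a global increase, and move to ChIP at defined breaks if the local response is what matters.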